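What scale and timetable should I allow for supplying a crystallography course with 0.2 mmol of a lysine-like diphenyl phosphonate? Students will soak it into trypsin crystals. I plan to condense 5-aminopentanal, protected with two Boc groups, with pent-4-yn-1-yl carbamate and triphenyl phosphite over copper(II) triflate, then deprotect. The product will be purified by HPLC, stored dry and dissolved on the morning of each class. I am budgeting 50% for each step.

Best answer: Hydrolysis in stored solutions is the obvious worry, but dry storage and fresh solutions take care of that.

Your budget, though, assigns an ordinary yield to a step in which the catalyst may attack the protection. An acid-sensitive group is not necessarily safe because the acid is a Lewis acid, and if its loss opens a competing reaction, every downstream quantity shrinks.

Copper triflate possibly removes one of your Boc groups, leaving an aldehyde that cyclises. Your figures call for 0.8 mmol of aldehyde, but that would deliver at most 0.02 mmol of inhibitor, a tenth of what the course needs.

Double Boc gives 5% or less in this condensation, so plan around 5-azidopentanal, which gives about 60–70%. With triphenyl phosphite, use copper triflate in dichloromethane for 16 hours at room temperature, without reductants. Then allow about 72 hours with polymer-supported triphenylphosphine in THF and water. Those two steps take most of a working week, in addition to making the aldehyde and purifying the product. Make the azide in small batches behind a shield, remove inorganic azide before any dichloromethane, acid or copper, and never distil it.

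The quoted yield rests on few examples and excludes the reduction, so pilot both steps. If they gave 60% and 50% after purification, you would need 0.2 divided by 0.30, or about 0.7 mmol of aldehyde.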